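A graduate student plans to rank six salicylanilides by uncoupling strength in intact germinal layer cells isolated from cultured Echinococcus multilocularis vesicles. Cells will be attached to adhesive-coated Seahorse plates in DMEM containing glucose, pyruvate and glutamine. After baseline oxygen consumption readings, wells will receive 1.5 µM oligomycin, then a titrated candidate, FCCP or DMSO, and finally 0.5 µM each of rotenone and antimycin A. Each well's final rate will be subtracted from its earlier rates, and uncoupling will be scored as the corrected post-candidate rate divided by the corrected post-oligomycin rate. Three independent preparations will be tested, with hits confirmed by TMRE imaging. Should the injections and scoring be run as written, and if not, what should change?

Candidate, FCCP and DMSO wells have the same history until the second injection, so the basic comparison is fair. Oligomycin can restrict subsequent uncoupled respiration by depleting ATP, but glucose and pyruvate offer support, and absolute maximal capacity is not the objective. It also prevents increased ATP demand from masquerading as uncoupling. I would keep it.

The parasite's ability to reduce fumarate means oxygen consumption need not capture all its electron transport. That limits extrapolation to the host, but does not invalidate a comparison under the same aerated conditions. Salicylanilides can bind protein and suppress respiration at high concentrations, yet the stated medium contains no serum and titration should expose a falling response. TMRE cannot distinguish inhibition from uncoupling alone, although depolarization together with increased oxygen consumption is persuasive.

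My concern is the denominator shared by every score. Do rotenone and antimycin A actually stop respiration in these cells? The corrected post-oligomycin rate represents proton leak only if they do, and nothing in the plan establishes that for a tapeworm. If they fail, the final reading still contains mitochondrial respiration. Vehicle wells would have a denominator near zero, while uncoupled wells would stay high to the end, so subtraction would erase the response and turn the denominator negative.

Reasoning exposes that dependence but cannot say whether the inhibitors work. It took experiments to find that, in intact germinal layer cells, they can leave oxygen consumption unchanged even though FCCP raises it. The evidence is thin and the cause unknown. A few wells comparing the inhibitors with vehicle would reveal it.

Change the plan, because the subtraction risks making every score meaningless. Keep oligomycin and the titrations, but omit rotenone, antimycin A and the correction unless that comparison shows a clear fall. Score each well as its rise after the candidate divided by its uncorrected rate just beforehand, rank by the concentration needed to stimulate respiration, and keep the TMRE confirmation.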